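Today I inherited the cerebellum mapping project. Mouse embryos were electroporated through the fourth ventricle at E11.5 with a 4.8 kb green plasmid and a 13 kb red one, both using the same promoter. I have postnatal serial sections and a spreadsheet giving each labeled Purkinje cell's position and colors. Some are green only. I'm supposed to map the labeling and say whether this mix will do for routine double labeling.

These labels begin with DNA being pulled from the ventricle into the progenitor zone, which probably acts as a gel. My small plasmid should travel farther, while the large one mostly stays near the surface. I was tempted to blame dilution for the missing red, but that reasoning fails in cortex, where large plasmids favor later-born, superficial neurons and small ones also mark older, deeper cells.

Purkinje cells form a monolayer, so I need to compare territories instead of depths. I expect green-only cells to concentrate in the posterior vermis, whose progenitor zone is thicker. For each region, I'll divide green-only cells by all green cells, then compare regions within each brain, with animals as replicates.

For dependable double labeling, I'll recommend equal plasmid lengths and similar supercoiling, checked by running the stocks uncut. Balancing copy numbers would not make the big plasmid move faster.

The penetration account is still an inference. I'll check that a size-matched pair removes the regional pattern and that, with fluorophores exchanged, the pattern follows size.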